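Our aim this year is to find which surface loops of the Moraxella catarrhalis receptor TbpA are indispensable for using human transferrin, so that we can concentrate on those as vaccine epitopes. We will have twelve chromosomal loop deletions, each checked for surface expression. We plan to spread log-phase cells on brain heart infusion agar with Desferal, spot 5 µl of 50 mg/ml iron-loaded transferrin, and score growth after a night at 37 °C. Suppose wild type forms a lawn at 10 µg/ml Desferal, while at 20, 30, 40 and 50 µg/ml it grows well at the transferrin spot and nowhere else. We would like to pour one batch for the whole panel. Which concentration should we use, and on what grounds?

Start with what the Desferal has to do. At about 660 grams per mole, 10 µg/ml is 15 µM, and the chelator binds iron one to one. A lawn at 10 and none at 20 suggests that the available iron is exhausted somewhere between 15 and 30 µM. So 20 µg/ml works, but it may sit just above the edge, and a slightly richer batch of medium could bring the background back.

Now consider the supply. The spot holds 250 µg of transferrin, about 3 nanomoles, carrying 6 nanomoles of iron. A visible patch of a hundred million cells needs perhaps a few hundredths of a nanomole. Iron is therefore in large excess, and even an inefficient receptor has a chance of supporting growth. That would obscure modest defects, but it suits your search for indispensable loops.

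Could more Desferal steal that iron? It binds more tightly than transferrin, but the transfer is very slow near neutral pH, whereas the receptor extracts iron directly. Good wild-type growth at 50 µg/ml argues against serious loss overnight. Still, the same arithmetic raises a different question: could a cell with no working TbpA grow at the spot? If a patch needs only a few hundredths of a nanomole out of six, release of about one percent of the iron could feed it through some other uptake system. Desferal would have to capture nearly all of that, and at 20 µg/ml there may be little free chelator left to do so.

A clean background gives no protection here, because the leaked iron would be confined to the spot. Suppressing the lawn and making growth depend on the receptor are therefore separate requirements, and you have tested only the first. If the second fails, deletions of indispensable loops will grow and you will discard your best epitopes.

I cannot calculate how much iron escapes or how well the cells compete for it, so this remains a risk whose boundary has to be measured.

I would use 40 µg/ml, where there is substantial spare chelator and wild type still thrives. First pour a few trial plates and verify that a tbpA null gives no patch beside a strong wild type, moving to 50 if it does grow. I am reasonably confident that 40 will separate dead receptors from working ones.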